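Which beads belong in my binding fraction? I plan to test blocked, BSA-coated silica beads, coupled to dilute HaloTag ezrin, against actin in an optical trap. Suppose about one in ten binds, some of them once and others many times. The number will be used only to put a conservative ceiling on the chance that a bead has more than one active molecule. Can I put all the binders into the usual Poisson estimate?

You are asking only for a ceiling, so extra binders err on the safe side. Beads like yours can bind once after exposure to the fusion even without the coupling ligand. That matters when you claim that each binder carries covalently anchored protein, a claim that needs a ligand-free control incubated with the full fusion. In your calculation, including doubtful beads can only raise the estimated risk of multiple molecules. Go ahead and count every binder, make the usual Poisson estimate, and describe it as conservative.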